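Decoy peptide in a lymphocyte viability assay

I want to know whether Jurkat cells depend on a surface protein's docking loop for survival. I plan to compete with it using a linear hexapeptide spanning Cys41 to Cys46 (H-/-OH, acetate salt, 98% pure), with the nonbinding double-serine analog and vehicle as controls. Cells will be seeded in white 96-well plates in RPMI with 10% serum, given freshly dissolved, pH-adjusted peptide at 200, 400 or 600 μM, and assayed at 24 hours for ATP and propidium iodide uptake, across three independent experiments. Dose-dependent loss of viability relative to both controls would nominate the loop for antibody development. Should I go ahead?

A decoy experiment works when the peptide does little except occupy a binding site, so I want to consider what else this one could do. Acidity and counterion toxicity seem unlikely, given a pH-adjusted acetate salt, and 600 μM adds negligible osmolarity. Serum peptidases may shorten the life of an uncapped hexamer, but that mainly weakens a negative result, and your decision rests on a positive one.

The cysteines are harder to dismiss. A freshly dissolved linear peptide with two of them supplies 0.4 to 1.2 mM free thiol. One sits beside a free amino terminus, which favors thiolate formation and metal binding. In aerated medium containing trace copper and iron, such thiols can oxidize and generate hydrogen peroxide. At one peroxide per disulfide formed, the rough ceiling is hundreds of micromolar, although the standing concentration would be much lower. Standard RPMI has no pyruvate to scavenge it, serum offers variable protection, and Jurkat cells can die at roughly tens of micromolar. The peptide might also reduce disulfides on unrelated surface proteins.

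Would the controls reveal this? The double-serine analog loses both binding and thiol chemistry, so it would look harmless under either explanation. ATP and propidium iodide would agree because the cells really would be dying, and the effect could rise with dose. Your entire success criterion could therefore be met without the docking loop playing any part.

I would go ahead with two additions. Include a scrambled peptide, confirmed not to bind, that retains both terminal cysteines at matched free thiol concentration, and run the dose series with and without catalase in the medium. I would nominate the loop only if killing persists with catalase and clearly exceeds that from the scramble. I cannot be sure peroxide will reach toxic levels in your wells, but I am confident the present controls could not distinguish that from successful competition.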